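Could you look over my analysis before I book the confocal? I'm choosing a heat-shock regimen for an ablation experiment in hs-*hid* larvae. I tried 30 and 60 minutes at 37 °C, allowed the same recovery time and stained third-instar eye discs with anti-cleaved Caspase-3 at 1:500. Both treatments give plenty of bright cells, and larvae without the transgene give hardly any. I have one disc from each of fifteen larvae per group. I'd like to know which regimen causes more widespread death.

Go ahead with the slides you have. I would hesitate if you were using those nearly empty controls to describe how much death normally occurs. Caspase-3 staining can underdetect that, however bright the induced samples look, and you would need to try anti-cleaved Dcp-1 on your own normal discs. Experience with that antibody is mixed, so it might or might not show more. Your decision, though, is between two strong pulses of *hid*, and your antibody is useful for exactly that sort of death.

1. Set the laser and gain so that the brightest discs do not saturate, and leave them there for every stack.
2. Make maximum projections and trace the eye field using consistent landmarks.
3. Pick one threshold that captures the labeled cells in both treatments.
4. Divide positive area by traced area for each disc.
5. Plot the individual values and estimate the difference between regimens, with a confidence interval.

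The regimen with the clearly larger fraction gives more widespread apoptotic labeling at that recovery time. There is no reason to restain.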